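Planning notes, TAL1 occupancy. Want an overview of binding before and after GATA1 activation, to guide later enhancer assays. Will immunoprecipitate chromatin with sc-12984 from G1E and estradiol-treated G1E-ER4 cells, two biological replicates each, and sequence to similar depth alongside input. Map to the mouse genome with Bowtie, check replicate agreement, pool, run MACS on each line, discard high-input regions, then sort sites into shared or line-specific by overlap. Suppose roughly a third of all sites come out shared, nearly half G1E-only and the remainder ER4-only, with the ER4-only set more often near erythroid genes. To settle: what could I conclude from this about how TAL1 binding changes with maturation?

Let's draw 100 sites, with about 33 shared, 47 G1E-only and 20 ER4-only. That gives us 80 peaks in G1E and 53 in ER4, so about 60% of the ER4 peaks were already called before activation.

Our first concern is that a site can narrowly pass the MACS threshold in one line and fail in the other. Weak peaks are numerous, so this will inflate both specific classes, perhaps considerably. Could it create the whole pattern? The same sites would have to be detected only about 60% of the time in G1E and 40% in ER4, which would imply poor replicate agreement. Random misses also would not preferentially place ER4-only sites near erythroid genes. With concordant replicates, thresholding should exaggerate the change without accounting for it.

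Next, equal depth and the same antibody do not guarantee equal enrichment, and input cannot correct for that. A weaker ER4 immunoprecipitation could generate many G1E-only calls, so we should compare signal over background at strong shared sites. It would not explain the new ER4 peaks, however.

We are also comparing a parent line with a hormone-treated subline. Estradiol or clonal drift could contribute some differences, but neither is as likely as restored GATA1, a partner of the TAL1 complex, to direct binding towards erythroid genes. Untreated ER4 cells would check this at sites we pursue.

We can therefore conclude that TAL1 is substantially redistributed during GATA1-driven maturation in this model, retaining a core of sites, weakening at many progenitor sites and gaining occupancy near erythroid genes. The fractions describe peak calls, so we should not claim that two thirds of sites switch on or off, or that total binding falls. For enhancer assays, we should compare read counts across all sites in the unpooled replicates and choose strong, reproducible gains and losses, with shared sites for comparison.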